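Dear student,

Things that we call switched off are often just turned down, and a powerful system can make much of what is left. Bacterial T7 promoters keep working even when flooded with repressor, possibly because polymerase exploits brief vacancies after replication. More polymerase brings more leak, so a model that assumes silence promises tighter control than you get. Keep that in mind for your experiment.

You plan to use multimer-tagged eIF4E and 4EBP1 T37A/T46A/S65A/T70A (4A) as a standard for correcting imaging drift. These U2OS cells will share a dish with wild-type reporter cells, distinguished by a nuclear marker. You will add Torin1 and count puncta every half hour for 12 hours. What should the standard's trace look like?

A flat trace requires total deafness to mTORC1. Your mutations, like the repressor, may only muffle it, while multivalent binding supplies the amplification. The standard could climb, and your correction would erase real signal as drift.

The 4A reporter can gain puncta under Torin1, probably through other regulated sites, and even at low expression, so reducing the drive won't cure it. As other labs' findings are mixed, first compare vehicle with 50 nM Torin1 over your 12 hours. Do the same for 4EBP1 with every serine and threonine changed to alanine, and make that your standard once its two traces stay equally high.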